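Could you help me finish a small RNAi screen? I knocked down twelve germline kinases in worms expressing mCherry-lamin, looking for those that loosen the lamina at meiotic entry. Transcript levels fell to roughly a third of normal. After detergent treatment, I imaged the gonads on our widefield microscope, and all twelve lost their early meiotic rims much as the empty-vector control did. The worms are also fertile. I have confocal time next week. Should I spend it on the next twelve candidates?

With a third of each transcript remaining, your worms probably retain some kinase activity. Residual phosphorylation may let detergent strip lamin even when its normal shift from rim to nuclear interior has failed. Spend the confocal time measuring that shift in unextracted gonads from the first twelve.

1. Prepare each knockdown, the empty-vector control, and a resistant control such as a chk-2 loss-of-function mutant, all with the same tag. Dissect each for processing with and without detergent.
2. In the unextracted gonads, locate mitotic nuclei and crescent-shaped transition-zone nuclei. Acquire single confocal planes through their equators, exposing until the dim interior exceeds background. Widefield blur and projections both mix rim light into the interior.
3. Use mean intensities to obtain Q = (rim − background)/(interior − background) for each nucleus.
4. Reduce each gonad to D = mean transition-zone Q/mean mitotic Q. Empty vector should give less than 1.
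5. Test each knockdown's D directly against empty vector, counting gonads as replicates. Pilot about four gonads per condition and choose the final number from their variance.
6. For the extracted set, use 0.5% Triton X-100 in PBS for five minutes, fix in 2% formaldehyde for ten, wash, and image within a day. Report meiotic rim intensity as a percentage of the same gonad's mitotic rim intensity.
7. Check that empty-vector gonads lose signal at meiotic entry and regain resistance by mid-pachytene, while the resistant control keeps its signal.

If D rises toward 1 despite normal extraction, keep that kinase as a contributor. If lamin also resists extraction, loosening is strongly impaired. If both are normal, record no detectable effect and try stronger depletion before excluding the kinase. Fertility cannot settle the matter, because worms with impaired loosening can still breed.

The ratio's extra sensitivity is inferred from only a few mutants, so judge hits against your own controls and confirm them independently.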